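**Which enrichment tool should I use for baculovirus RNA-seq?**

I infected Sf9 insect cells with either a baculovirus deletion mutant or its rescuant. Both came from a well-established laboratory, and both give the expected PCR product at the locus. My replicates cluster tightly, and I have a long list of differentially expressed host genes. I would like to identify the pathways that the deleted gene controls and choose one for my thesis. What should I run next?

**Accepted answer**

Run whole-genome sequencing on the two inocula before choosing a pathway. Your list reflects every difference between those viruses, and no enrichment tool can tell which one caused what. Even a good laboratory's rescuant can differ from its mutant by a dozen or more protein-altering changes, through plaque purification, passage or mix-ups. Locus PCR misses these, and tight replicates just reproduce them. Your RNA reads cover the genome too unevenly to settle it.

1. Map DNA reads from both stocks to the same reference.
2. Check the deletion's endpoints, then look for substitutions, indels, larger losses and foreign sequence. Flag unreadable repeats.
3. Tabulate coding effects and frequencies (variant reads divided by site depth).
4. Compare the lists. A true rescuant shares essentially all the mutant's near-fixed variants outside the repair.

If the deletion is the sole difference, proceed with enrichment, remembering that it may disturb neighbouring genes. If not, remake and resequence the pair from one bacmid clone, then repeat the comparison. Your list could still hold up, as many stray mutations do nothing detectable. How often pairs mismatch is poorly known, so check yours.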